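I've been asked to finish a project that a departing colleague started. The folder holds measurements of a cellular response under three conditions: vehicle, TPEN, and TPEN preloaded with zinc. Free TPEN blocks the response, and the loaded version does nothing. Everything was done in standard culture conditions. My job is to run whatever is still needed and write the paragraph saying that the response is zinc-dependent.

What does the inactive complex actually tell me? Only that TPEN needs a vacant binding site. Copper would use that same site. And I can't assume cellular Cu(I) is held too firmly, since oxygen converts whatever TPEN catches into Cu(II) and keeps the transfer going. Slowly dissociating zinc would prevent all of this. A copper-dependent response could have produced this entire folder.

The oxygen evidence comes from buffer, so I need to ask these cells directly. I'll run vehicle and TPEN again, together with PSP-2, which crosses membranes and selects Cu(I), and PSP-2 preloaded with one equivalent of Cu(I). A viability titration comes first, loaded complex included. I'll save pellets for elemental analysis by plasma mass spectrometry.

Should PSP-2 block the response and lose that ability when loaded, I'll write that copper is implicated and zinc unresolved. Should it lower copper and leave the response intact, I'll move to zinc imaging, keeping manganese and iron in mind. An active loaded complex would make me suspect something besides chelation. The paragraph can wait until then.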